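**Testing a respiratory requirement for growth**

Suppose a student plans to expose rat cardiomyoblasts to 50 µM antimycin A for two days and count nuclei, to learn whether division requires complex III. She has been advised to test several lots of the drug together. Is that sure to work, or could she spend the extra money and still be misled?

It works for exposing differences between the lots tested, whatever their cause. In these cells at this dose, some lots arrest growth while others leave it largely intact, and repeats from one vial cannot show this. The comparison does not decide which lot reflects complex III inhibition, since even a lone arresting lot might simply inhibit more completely. The student should buy several lots from different suppliers, run them beside DMSO in one serum batch, and report nuclear counts for each lot separately before attributing any arrest to complex III.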